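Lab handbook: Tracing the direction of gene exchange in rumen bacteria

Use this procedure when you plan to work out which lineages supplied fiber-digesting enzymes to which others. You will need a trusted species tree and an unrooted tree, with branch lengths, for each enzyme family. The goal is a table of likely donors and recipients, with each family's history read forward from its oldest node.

1. Settle the root first, because moving it can change who appears to have given a gene to whom.
2. For families with few events, root by parsimonious reconciliation with loss/duplication/transfer costs of 1/2/5. In simulated prokaryotic families, this places roots closer to the truth than the default 1/2/3.
3. Never discount transfer because rumen bacteria swap genes often. Cheap transfer loses accuracy even in transfer-rich simulations.
4. Where transfer is heavy, or moderate with trees reconstructed from sequences, use minimal ancestor deviation (MAD), which finds the most clocklike root from branch lengths. Heavy transfer pushes reconciliation roots toward the tips, and the higher cost only partly helps.
5. If the amount of transfer is unclear, root widespread families both ways. Count recoveries of a trusted, reasonably balanced deepest species split that transfers rarely cross. Near-tip reconciliation roots where MAD recovers that split point toward using MAD.
6. The higher cost is not established as improving event counts, so use it to choose roots, then hold the chosen roots fixed while tracing donors.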